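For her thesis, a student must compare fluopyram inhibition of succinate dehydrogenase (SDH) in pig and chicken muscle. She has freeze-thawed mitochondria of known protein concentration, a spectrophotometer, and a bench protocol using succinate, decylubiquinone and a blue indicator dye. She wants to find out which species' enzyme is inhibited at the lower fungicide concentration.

**Why could her protocol mislead?** Added quinone competes with fluopyram, raising IC50 by a factor that may differ between pig and chicken.

**What should she measure?** She should titrate malonate-sensitive succinate:cytochrome c reductase at 550 nm without adding quinone. Both samples need similar starting SDH activity, because this also influences IC50.

**How can she tell whether complex III is responsible?** She should repeat both curves with 20 mM glycerol-3-phosphate, whose route to cytochrome c needs endogenous quinone and complex III but not SDH. A much larger IC50 implicates SDH, while a similar one leaves complex III in question.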